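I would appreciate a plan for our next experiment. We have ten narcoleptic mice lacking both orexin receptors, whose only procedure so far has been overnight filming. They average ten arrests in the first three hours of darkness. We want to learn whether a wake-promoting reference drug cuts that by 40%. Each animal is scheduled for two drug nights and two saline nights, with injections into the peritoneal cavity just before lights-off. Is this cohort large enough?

Each night's count comes from the animal's spontaneous arrest rate, modified by the drug and by whatever was done to deliver it. When delivery involves a pontine cannula and a recent infusion, even vehicle can lower that rate by around 95%. You are injecting intact mice intraperitoneally, which leaves saline counts close to normal, so your filmed average is the right planning value.

Two saline nights give m = 20 expected arrests per mouse, and your target rate ratio is R = 0.6. The usual crossover approximation, n = 7.85 × [1/m + 1/(Rm)] / (ln R)², gives just over four animals for 80% power at two-sided 5%. Ten provides a margin, though you should confirm it with a negative binomial simulation using your night-to-night variability.

Go ahead with the four nights in random order, four or five days apart if that allows washout. Score blind, estimate the drug-to-saline ratio within animals, and examine durations separately. Track running and inactivity too, since this drug may alter general activity.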